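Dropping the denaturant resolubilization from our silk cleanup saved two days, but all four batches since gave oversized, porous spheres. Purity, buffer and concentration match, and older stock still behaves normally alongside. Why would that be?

Most likely the denaturant step was resetting the protein's folding and aggregation state. Silk can form beta sheet and soluble oligomers during purification, especially after acid extraction, heating, precipitation or drying, and strong denaturant takes them apart. Without it, they carry through to salting-out, where they may hinder packing and give large, porous spheres. SDS-PAGE and A280 would miss this, and the normal older stock clears your reagents and mixing.

The other reasonable possibility is that the step, with its dialysis, removed something a protein gel doesn't show, such as nucleic acid or residual ammonium sulfate.

To tell these apart, compare old and new stocks by DLS, A260/A280 and conductivity. Larger species point to aggregates, a higher ratio to nucleic acid, and higher conductivity to salt. Check for extra beta sheet by FTIR or CD on the soluble stocks, since finished spheres can hide the difference. Match concentrations (about 1 mg/ml for CD), because dilution increases disorder.

Then split one new batch four ways: untreated, spun hard (about 100,000 g for 30 minutes), dialysed only, and given the full original treatment. Make spheres from each at matched concentration, alongside the old stock. If spinning helps, aggregates are the likely cause. If only denaturant does, suspect folding or small oligomers. If dialysis alone works, it's a small contaminant. Nucleic acid would call for a nuclease treatment earlier in the prep.

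If the spin works with acceptable protein loss, you keep most of your two days. Otherwise I'd restore the step, typically precipitation with 20% ammonium sulfate, then 6 M guanidinium thiocyanate followed by dialysis into 10 mM Tris at pH 7.5. A desalting column can shorten this for small batches, though watch for precipitation and use the protein promptly.

Keep the remaining protein from those four batches, because resolubilizing will probably restore smaller, smooth spheres. If they're for drug delivery, measure sphere zeta potential and loading before and after treating a portion, since the porous ones may be more negative and hold more cationic drug.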